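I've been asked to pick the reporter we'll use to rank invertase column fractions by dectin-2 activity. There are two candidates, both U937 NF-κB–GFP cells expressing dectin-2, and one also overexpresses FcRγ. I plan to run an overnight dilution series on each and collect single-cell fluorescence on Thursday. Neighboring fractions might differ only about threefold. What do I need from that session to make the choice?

My instinct is to take the lower EC50, but that would hand me the worse line. Extra FcRγ makes these cells brighter and about 50 times more sensitive to invertase, while raising resting GFP, adding noise and cutting dose information almost in half. Ranking fractions means telling doses apart, so the number I need is channel capacity.

I'll give each line nine doses, counting zero, and acquire roughly 100,000 cells across the series. I must export individual events, since medians hide the overlap between doses.

After binning GFP, I can calculate mutual information as H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p. Capacity is the largest value I can reach by varying the dose probabilities.

Finite samples inflate that figure, so I'll resample at several sizes N, fit capacity against 1/N and keep the intercept. Shuffling the dose labels should bring it close to zero bits.

I expect the line without extra FcRγ to win. I'll plan on expanding it, and commit the fractions to the line with the higher corrected capacity.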